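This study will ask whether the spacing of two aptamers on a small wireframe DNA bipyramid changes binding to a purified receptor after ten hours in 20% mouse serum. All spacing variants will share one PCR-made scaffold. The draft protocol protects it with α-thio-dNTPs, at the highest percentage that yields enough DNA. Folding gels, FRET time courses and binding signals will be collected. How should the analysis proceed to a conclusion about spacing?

The scaffold will be qualified before binding is interpreted, because a misfolded or broken particle cannot be assumed to hold its designed spacing. PCR yield will not be the criterion. Substitution at 35% or more can impair folding and lower serum survival relative to 20%, even though scaffold is still produced.

1. The default scaffold will have 20% of each dNTP replaced by its α-thio analogue. Scaffolds at 0% and 35% will be folded alongside it and compared by gel.
2. Replicates will spend ten hours in serum or matched nuclease-free buffer. FRET will be referenced to donor-only controls and a final DNase digestion. Because it reports only on the labelled sites, the intact band will also be measured.
3. A level above 20% will be accepted only if it both folds well and lasts longer.
4. Each variant's binding will be reported beside its intact fraction. The 20% scaffold can roughly double survival over unmodified DNA, yet nearly half the particles may be lost.

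If weaker binding coincides with poorer folding or survival, we will not attribute it to spacing until that variant has been remade and retested.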